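To measure the yeast proton pump Pma1, biochemists follow phosphate release by isolated membranes. Starving the cells lowers the pump's activity, and frozen storage can push the remainder below detection. Other enzymes continue releasing phosphate, so the assay still appears to function.

Food scientists test digests of the milk protein lactoferrin against bacteria. Heating to end digestion can make a promising digest seem feeble, possibly because some active components unfold. The heat tolerance of its best-known peptide offers no assurance about the rest.

Both preparations keep a tough activity while losing the one being sought.

**Exercise.**

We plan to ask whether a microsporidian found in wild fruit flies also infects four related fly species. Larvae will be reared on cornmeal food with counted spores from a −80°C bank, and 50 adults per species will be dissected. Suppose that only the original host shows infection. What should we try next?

**Solution.** Every negative would rest on material that had been through the cold, where a weak activity can slip below detection as a strong one persists. Infection of the original host matches the lingering phosphate signal, and infection of its relatives matches the pump. Like the rejected digest, a real host could be written off.

The next trial should therefore use spores straight from purification. Storage at −80°C can remove a nematode microsporidian's ability to infect a marginal host, whatever a permissive control shows. That evidence is thin, so in flies the loss remains a suspicion, and extra spores aren't known to compensate. Purify from living flies and expose all five species that day, at equal doses. Freeze a portion for a matched repeat, which should reveal whether storage matters. Call no species uninfected until it has met never-frozen spores.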